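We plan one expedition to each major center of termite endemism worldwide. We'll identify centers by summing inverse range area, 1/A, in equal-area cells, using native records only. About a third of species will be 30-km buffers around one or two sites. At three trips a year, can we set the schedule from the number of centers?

That number rests on a score that grows when information is scarce, and such scores promote poorly known cases regardless of merit. Yeast screens have a comparable trap: slow growth reduces the volume gained before division, so slow growers get flagged for faulty division control.

For termites, I suspect that undercollection will mimic narrow distribution, turning old collecting sites into extra centers and adding years to your schedule.

Before counting, damp the weights with a constant much bigger than a buffer. Start at 1/(A + 60,000 km²), a rough value borrowed from ants, and compare constants from zero to 120,000. Buffer-sized artifacts should fade as it rises. Choose the smallest that removes most while sparing documented small centers, and schedule from that map.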